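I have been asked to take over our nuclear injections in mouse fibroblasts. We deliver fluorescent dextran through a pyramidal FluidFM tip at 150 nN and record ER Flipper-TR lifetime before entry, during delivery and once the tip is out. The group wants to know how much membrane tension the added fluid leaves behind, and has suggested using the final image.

I cannot credit that image to fluid alone. Removing a deeply inserted pyramid appears to stress membranes again, lifting ER and envelope lifetimes even when nothing is injected. That rests on one human line, so fibroblasts need their own check. I will run mock injections with identical force and timing, calculate first retracted minus last in-contact lifetime, and compare this with drift in untouched cells and creep under sustained indentation. For residual tension, or later cytoskeletal drug work, I will use sharpened cylinders, which load more locally and should avoid the extra rise.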